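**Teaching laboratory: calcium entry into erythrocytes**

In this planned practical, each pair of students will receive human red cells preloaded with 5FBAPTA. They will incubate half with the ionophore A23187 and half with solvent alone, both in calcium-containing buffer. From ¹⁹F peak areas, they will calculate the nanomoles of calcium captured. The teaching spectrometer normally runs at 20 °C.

1. Have the probe reset to 37 °C before class. Red cells that have admitted calcium show an additional, wide peak near 7.3 ppm at this temperature. Students will not see it at the usual setting.
2. Rinse both samples with calcium-free saline after incubation, because complex outside the cells interferes near 5.5 ppm.
3. Lyse by freezing and thawing. Getting about double the signal-to-noise helps in a short session.
4. Collect fully relaxed spectra, and have a demonstrator approve each baseline so that the wide peak survives processing.
5. Measure the areas at 0, 5.9 and 7.3 ppm, calling them F, B and P. Students who stop after B will leave out around a third of the signal that depends on calcium.
6. Add a known quantity of 5FBAPTA potassium salt and record again to calibrate the original amount of chelator. Multiply that amount by (B + P)/(F + B + P).
7. Explain that including more signal does not necessarily give a truer calcium value. For consistency, have every pair use all three areas for both tubes and report the difference.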